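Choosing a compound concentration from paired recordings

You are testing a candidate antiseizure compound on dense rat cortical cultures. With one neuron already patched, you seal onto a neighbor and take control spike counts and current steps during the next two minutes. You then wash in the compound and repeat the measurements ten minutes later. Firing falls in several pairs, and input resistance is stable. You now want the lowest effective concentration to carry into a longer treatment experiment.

**Likely problem.** The control data were taken within two minutes of a seal, while the treated data were taken after its effects would have faded. Approaching and sealing mechanically evoke a calcium wave that leaves responding neighbors firing roughly a quarter more to injected current. Their recovery over 5-10 minutes resembles inhibition, so an inactive concentration can appear to work.

**Why routine checks pass.** Input resistance and capacitance are unaffected. The wave also occurs with bath solution in the pipette and spreads despite TTX or synaptic blockers.

**Remedy.** Obtain new controls 10 minutes after the last seal before choosing a concentration. A fixed correction will not rescue the old files, because the share of responders varies greatly between fields.

1. After the first neuron has recovered from being sealed, record its reference threshold and firing-versus-current curve.
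2. Advance the second pipette at the lowest pressure that prevents fouling.
3. Follow the first neuron's voltage as you advance. Flag it as a likely responder if it depolarizes for tens of seconds, even without firing. Expect a lag near separation divided by 50 µm/s.
4. Release the pressure, form the seal and write down the time. Begin timing again after any additional approach, even an abandoned one.
5. Leave both cells for 10 minutes, with 5 as the minimum. Match this delay across vehicle and all concentrations, and use none of it as control data.
6. Collect spontaneous activity, including cell-attached spikes, and then the steps. Only then apply the compound.

**Confirmation.** In drug-free pilot pairs, run steps about 2, 5 and 10 minutes after sealing and plot cell-attached rate in one-minute bins. Examine responders separately against their own reference values. The delay is sufficient once threshold and gain are back and the rate is flat.

**Limits.** The recovery time is approximate and untested in warm baths, slices or intact brains. Delaying the sealed cell's own spike count is precautionary.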